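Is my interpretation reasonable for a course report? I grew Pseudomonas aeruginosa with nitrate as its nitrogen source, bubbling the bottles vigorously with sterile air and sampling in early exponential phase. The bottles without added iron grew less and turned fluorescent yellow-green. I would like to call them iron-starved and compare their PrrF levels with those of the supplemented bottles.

Bubbling with air means that your cells respire oxygen, so your interpretation is reasonable, and the fluorescence fits the siderophore pyoverdine. Run the comparison, normalizing PrrF to a stable transcript.

Trouble arises during anaerobic nitrate respiration, when omission largely stops growth without much PrrF or pvdS induction. Sparse, iron-poor cells then prove no response, and adding Fe(II)-binding calprotectin to replete medium gives growth and induction instead. Your aerated bottles do not need it. Labs do not all see identical behavior, so check that PrrF actually rises before writing your conclusion.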